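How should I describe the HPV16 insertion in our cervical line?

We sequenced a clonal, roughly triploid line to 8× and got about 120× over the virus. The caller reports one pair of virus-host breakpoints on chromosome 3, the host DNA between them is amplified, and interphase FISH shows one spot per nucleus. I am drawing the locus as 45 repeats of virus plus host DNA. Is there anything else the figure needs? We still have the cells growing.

A head-to-tail array of pure viral DNA has only two host junctions, however long it grows. At 8× those can go undetected, while an alternating virus-host array repeats its junctions and is readily called. Your line could have both, since interphase FISH can merge neighboring arrays or miss faint ones. Divide up the copies before drawing 45 repeats.

1. Calculate total copies as ploidy × viral depth / baseline host depth, here 3 × 120 / 8 = 45. Do the same for the flank and subtract unamplified alleles. Surplus virus hints at another array, but a match does not rule one out.

2. Run Southern blots with a viral probe. An enzyme that does not cut HPV16 checks for episomes. One that cuts once releases 7.9 kb units from head-to-tail repeats and episomes, and junction bands, predictable from your breakpoints, from alternating repeats. Measure f, the junction bands' fraction of the signal. About f × 45 copies are in alternating repeats. This is the crucial correction, and it may be slight or severalfold.

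3. Do fiber-FISH on combed DNA, with virus and flank in different colors and a DNA counterstain. Aim for about a hundred virus-positive fibers and classify every one, including those lacking flank signal.

4. Count viral spots along alternating fibers. For continuous tracks, convert length using your calibration, typically 2 kb/µm, and divide by 7.9 kb. Fibers break, so size arrays from the highest counts, remembering that the longest may represent few cells. Fiber percentages are not copy percentages.

5. Check the alternating count against f × 45 and the flank amplification, using matched passages because copy numbers drift.

Fibers alone will not give a virus-only array's chromosomal position. Until these checks are done, your legend should say that the data support an alternating array without excluding additional virus-only arrays.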